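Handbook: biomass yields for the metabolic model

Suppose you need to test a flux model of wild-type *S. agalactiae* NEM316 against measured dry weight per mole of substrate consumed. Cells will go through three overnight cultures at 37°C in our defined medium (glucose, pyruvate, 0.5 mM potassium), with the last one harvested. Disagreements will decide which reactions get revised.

1. Sanger-sequence *fabT* from each whole harvest, the stock and parallel Todd Hewitt cultures. This schedule enriches mutants of that fatty acid repressor gene, whereas the model describes wild type.
2. Inspect traces for double or overlapping peaks, which reveal mixtures.
3. If the stock or broth carries mutants, restart from a verified colony.
4. If only defined medium does, first try Todd Hewitt preculture, two washes and direct inoculation of the yield flask, to shorten selection.
5. Resequence those harvests, since this remedy is unproven, and revise reactions using yields from cultures that read as wild type.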